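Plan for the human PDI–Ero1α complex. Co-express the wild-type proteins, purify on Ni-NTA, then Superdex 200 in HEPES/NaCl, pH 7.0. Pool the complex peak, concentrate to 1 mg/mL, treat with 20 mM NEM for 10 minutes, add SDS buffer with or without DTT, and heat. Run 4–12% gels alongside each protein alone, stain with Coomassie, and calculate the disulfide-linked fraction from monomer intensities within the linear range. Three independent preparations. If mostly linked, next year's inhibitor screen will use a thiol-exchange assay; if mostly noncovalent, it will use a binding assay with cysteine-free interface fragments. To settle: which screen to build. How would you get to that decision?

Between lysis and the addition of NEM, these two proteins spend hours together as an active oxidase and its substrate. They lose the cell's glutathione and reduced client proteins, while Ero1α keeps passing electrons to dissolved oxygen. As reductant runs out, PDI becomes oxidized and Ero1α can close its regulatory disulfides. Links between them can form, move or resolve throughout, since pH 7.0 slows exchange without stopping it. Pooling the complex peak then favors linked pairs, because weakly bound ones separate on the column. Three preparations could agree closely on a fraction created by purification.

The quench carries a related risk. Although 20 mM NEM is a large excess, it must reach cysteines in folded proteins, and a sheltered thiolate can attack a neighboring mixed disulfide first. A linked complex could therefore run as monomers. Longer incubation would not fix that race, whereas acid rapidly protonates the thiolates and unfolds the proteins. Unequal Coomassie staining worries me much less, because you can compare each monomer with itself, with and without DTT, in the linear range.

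Which error could send you to the wrong screen? Purification may shift the fraction, but a surviving link still shows that the partners exchange disulfides. Monomers are more treacherous. PDI's resolving cysteine sits three residues from the linked one, and if buried, it can escape NEM and break the bond as SDS unfolds the complex. A mostly covalent complex would then look noncovalent every time. Even acid may not trap everything, so any wild-type value is a lower bound.

I would make two additions. Measure the partners' molar ratio on a reducing gel, and process resolving-cysteine-to-alanine mutants alongside, one active site at a time, requiring wild-type migration. A 1:1 complex whose linkage jumps in the mutant favors the thiol-exchange screen, although the mutant may overstate occupancy. Consider the binding screen only if association persists while linkage stays low in the mutants too.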